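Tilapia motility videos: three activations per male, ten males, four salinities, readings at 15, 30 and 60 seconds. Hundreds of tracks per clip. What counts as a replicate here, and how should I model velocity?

The male is your biological replicate, so n is 10. Activations are technical replicates, the three times are repeated measures on each activation, and tracks are subsamples. Treating tracks as independent would make your p-values far too small.

I'd reduce each clip to the mean velocity of its motile cells, using one motility threshold throughout and choosing one primary measure, usually VCL. Assuming three activations at each salinity, that gives 360 rows. Then fit a linear mixed model, in R with lmerTest:

lmer(VCL ~ salinity * time + (1|male) + (1|male:salinity) + (1|male:time) + (1|activation), data = clips)

Make salinity and time factors, since neither response is likely to be linear, and give each of the 120 activations its own ID. The male:salinity term matters most, because it tests salinity against how consistently the males respond. Use Kenward-Roger degrees of freedom, then emmeans to compare salinities at each time, with Tukey adjustment and confidence intervals. If the residuals fan out, log the velocities. A singular fit usually just means that one variance is estimated at zero.

For a simpler route with balanced data, average the three activations and run a two-way repeated-measures ANOVA with the Greenhouse-Geisser correction, which should give much the same answer. Model individual tracks only if you care about their spread or about subpopulations, and add a random effect for clip if you do.

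Analyse percentage motile separately, using a beta-binomial mixed model in glmmTMB on the motile and immotile counts. Including stationary cells in velocity confuses slower swimming with fewer swimmers. A clip with no motile cells has a missing velocity rather than zero, and means from only a handful of tracks are noisy, so check that your conclusions hold without them.

Before fitting anything, plot velocity against time with one panel per male and one line per salinity. Failed activations and clips with drift often stand out immediately.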